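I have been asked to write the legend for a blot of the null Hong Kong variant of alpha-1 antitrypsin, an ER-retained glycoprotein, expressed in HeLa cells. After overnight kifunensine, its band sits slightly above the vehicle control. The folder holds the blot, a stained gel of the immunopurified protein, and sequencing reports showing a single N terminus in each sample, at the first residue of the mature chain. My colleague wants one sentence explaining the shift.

Could the polypeptide itself have changed? That is a concern with slowly processed proteins such as EDEM1, which can still run high after prolonged kifunensine even with its N-glycans removed. An uncleaved signal sequence, the suspected cause, would weigh about as much as the retained mannose. Here, though, both samples begin at the mature N terminus, so the signal sequence is gone, and the usual reading stands. I will write, "Kifunensine slightly slowed migration, consistent with retention of mannose on the protein's N-glycans."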